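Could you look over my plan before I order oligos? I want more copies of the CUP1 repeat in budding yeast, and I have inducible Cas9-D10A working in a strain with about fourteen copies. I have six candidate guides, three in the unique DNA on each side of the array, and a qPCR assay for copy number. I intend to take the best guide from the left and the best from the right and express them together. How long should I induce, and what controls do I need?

Combining the two best guides is the natural choice, but their effects do not add predictably. Two strong nicks can deliver less than their sum, or no expansion at all. Pair a strong guide with a weaker one instead.

First, measure all six individually in your strain, because design software predicts expansion poorly. Keep the fastest. From the opposite flank, choose a partner with roughly a third to half of its rate. Carry a weak partner forward too, since a guide that barely works alone can multiply a strong guide's effect.

Induce each pair, each single guide and a no-guide control for about three days, using at least three cultures apiece. Count generations by summing log2(final density / initial density) over passages, then divide the change in qPCR copy number by that total.

Keep the pair that adds the most copies per generation, and confirm tandem structure with long reads. Few pairs have been characterized, so treat the suggested ratio as a starting point and let your measurements decide.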